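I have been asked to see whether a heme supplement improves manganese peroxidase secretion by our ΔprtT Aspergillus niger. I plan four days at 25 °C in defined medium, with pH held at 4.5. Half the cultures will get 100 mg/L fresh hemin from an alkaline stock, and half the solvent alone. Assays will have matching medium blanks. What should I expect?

The alkaline stock is the obvious worry, but pH is controlled in both groups.

Comparing a supplement with its absence does make me pause, since whatever accompanies the active part shares the credit. That can happen with hemoglobin. Its boost can be matched by heme-free soy or skim milk at 5–7.5 g/L, even in ΔprtT strains, while albumin gives so little that it wrongly points to heme.

That mistake requires a load of protein to come in with the heme. Hemin brings none, and its solvent is in both groups, so any gain belongs to the hemin.

I may well see no gain, though other labs' results are mixed, and this run will check it for our strain. I will go ahead as planned, sample daily, subtract the blanks and compare the two groups directly.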